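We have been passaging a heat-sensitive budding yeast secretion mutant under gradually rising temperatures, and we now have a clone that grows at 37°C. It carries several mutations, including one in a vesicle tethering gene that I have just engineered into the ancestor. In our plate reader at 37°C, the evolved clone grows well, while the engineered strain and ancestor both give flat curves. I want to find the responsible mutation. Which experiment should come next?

Curves like these can arise when passaging accumulates mutations that together permit growth. One of them alone may improve secretion substantially and still fall short of what division requires at 37°C. Its curve is then as flat as the ancestor's, so retest your candidate under slightly less heat before moving on.

Grow the ancestor at 36.5°C, 36°C and onward in half-degree decrements until it just begins to grow. Fix your test range from there to 37°C. The informative window may be narrow, and no standard offset is established.

At each setting, load the ancestor, evolved clone and independent engineered strains on one plate. Include the evolved clone with the candidate reverted, plus wild type with and without it to reveal any cost. Match inocula and preculture, and check actual well temperatures. Compare slopes of log optical density against time within each run, and report every setting.

An advantage only below 37°C means partial suppression, with other mutations probably contributing in the evolved clone. Abandon the candidate only if no advantage appears and reversion has no effect.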